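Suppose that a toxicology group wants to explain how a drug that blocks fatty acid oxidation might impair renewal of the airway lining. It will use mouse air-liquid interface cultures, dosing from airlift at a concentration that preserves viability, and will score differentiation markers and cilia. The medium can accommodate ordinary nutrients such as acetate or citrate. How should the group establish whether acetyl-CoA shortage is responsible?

Cell death would be the usual concern, but the chosen exposure leaves the cells alive. The harder matter is that the aim invites an add-back experiment, in which a single outcome reports on two interventions. If the addition obstructs that outcome in its own right, its harm conceals its benefit. Feeding an acetyl-CoA precursor to drug-treated cultures could thus leave them undifferentiated, and send the toxicologists away from the true mechanism.

Both obvious precursors carry this risk. Acetate or citrate alone, at 5 mM with pH corrected, can prevent airway differentiation, possibly because acetyl-CoA feeds back on oxidation. Support comes from one dose in one system, so the group should test it locally.

It should compare vehicle, drug, supplement and the combination in three or more independent cultures, keeping sodium and pH equal. The supplement-only markers at day 5 come before any metabolite work. If they are depressed, the dose must come down, though there may be none that both spares differentiation and replenishes acetyl-CoA.

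An independent experiment should omit the drug and inhibit SLC25A1 or ATP citrate lyase to restrict the cytosolic supply. Fewer ciliated cells in healthy cultures around day 10 would be consistent with a shortage. Laboratories obtain conflicting results here, so normal ciliation counts against a cytosolic shortage only once depletion is confirmed and knockdown or BMS-303141 has been tried.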